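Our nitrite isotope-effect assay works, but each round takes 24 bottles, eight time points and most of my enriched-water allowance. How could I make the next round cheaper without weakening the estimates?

I'd try 14 bottles and five time points, with half the volume per bottle if your analysis allows. That uses roughly a quarter of the enriched water and a third of the analyses.

Keep four waters from ambient to your highest enrichment, each with three live bottles, plus a sterile control at each extreme. When cells exchange nitrite oxygen rapidly with water, fitted oxygen isotope effects can drift with enrichment, and intermediate levels distinguish that from scatter. Use cheap concentration measurements to choose samples near 0, 30, 55, 75 and 85% consumption. Controls usually need only start and end isotope measurements.

First, refit your existing data bottle by bottle using that subset and compare the estimates and intervals. If there's no trend with enrichment, the two extreme waters should do. If intervals widen too much, restore bottles before time points, because bottles provide the independent replication. Freeze the skipped samples at pH 12 so you can fill any gaps later.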